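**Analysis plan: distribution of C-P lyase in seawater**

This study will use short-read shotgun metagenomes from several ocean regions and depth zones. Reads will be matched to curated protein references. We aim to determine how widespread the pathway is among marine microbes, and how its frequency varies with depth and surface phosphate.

**Rationale.** We will not rely on phnJ alone. In data of this type it commonly exceeds its required partner phnI about tenfold in surface water, and their pooled depth trends run in opposite directions, even with gene-specific thresholds. Neither has been established as the accurate measure.

**Quantification.** For each of phnI, phnJ and phnM, prevalence will equal hits ÷ (gene length × mean copies per carrier), relative to the mean of hits ÷ length across recA, atpD, tufA, gyrB and hsp70.

**Primary comparison.** Using identical samples, we will compare the genes' magnitudes, best-hit lineages and responses to depth and phosphate. Our working definition of matching magnitude will be a spread of no more than twofold.

**Reporting.** Each claim will be assessed separately. A decline with phosphate shared by all three genes can be reported even if their levels differ. A prevalence or depth trend will be attributed to the pathway only when the subunits concur on it. Any other outcome will appear as three gene-level estimates, with the pathway conclusion withheld.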